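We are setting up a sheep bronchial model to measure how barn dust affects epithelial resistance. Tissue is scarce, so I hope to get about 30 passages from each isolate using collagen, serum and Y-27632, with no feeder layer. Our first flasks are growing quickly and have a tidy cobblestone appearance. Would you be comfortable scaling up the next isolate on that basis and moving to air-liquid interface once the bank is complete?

I would first compare expansion oxygen levels. In pig airway cultures, lengthy growth at ambient oxygen produces attractive flasks whose cells almost always detach after airlift, and changing oxygen then comes too late. Expansion at 2% O₂ can preserve their ability to maintain a barrier. Sheep cells may behave differently.

Divide your next isolate between 2% and ambient oxygen immediately. Near passage 30, differentiate both at ambient oxygen with Y-27632 retained. Choose the condition that sustains attachment and resistance for at least three weeks before adding any dust.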